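A lentiviral delivery particle is roughly 100 nm across, yet light scattering can report 400 nm or more for a purified preparation. The particles cling together, probably through envelope sugars, and each cluster is sized whole. Any instrument that cannot distinguish companions will credit their combined bulk to one.

**Exercise**

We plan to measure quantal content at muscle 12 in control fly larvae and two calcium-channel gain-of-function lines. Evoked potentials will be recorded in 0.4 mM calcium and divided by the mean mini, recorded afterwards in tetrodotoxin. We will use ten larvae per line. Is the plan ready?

**Solution**

The yardstick is presumed to be one unit, and if it is several, too few will fit into the total. Vesicles correspond to the particles, and mutant minis, probably often multivesicular, to the clusters. Quantal content could be about 40% too low, hiding excess release.

The plan therefore needs changing. Tetrodotoxin or calcium removal eliminates giant events without reliably restoring normal minis. Omit the toxin, and titrate calcium in all three genotypes individually, starting near 0.14 mM, until about 80% of stimuli fail. Mutants may need 0.1 mM or less. Plot about 100 successes, and divide the working response, corrected for nonlinear summation, by the first peak above the failures.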